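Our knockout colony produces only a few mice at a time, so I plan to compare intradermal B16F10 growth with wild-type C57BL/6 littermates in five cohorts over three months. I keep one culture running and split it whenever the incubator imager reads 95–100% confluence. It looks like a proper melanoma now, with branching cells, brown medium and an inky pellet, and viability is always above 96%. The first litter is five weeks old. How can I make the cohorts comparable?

Retire the running culture, start each cohort from a fresh vial of one frozen lot, and keep the cells below 80% confluence throughout. Branching, brown medium and an inky pellet are signs of overgrowth. Such cells probably have become more differentiated, and they pass a viability test while producing small tumors or none. Littermate controls cannot reveal much about genotype if tumors barely establish in either group.

1. Thaw into DMEM with 10% serum, split first at 50–60%, and allow three to five passages before use.
2. Set the imager to alert you well before 80%, which is roughly 6 × 10^6 cells in a 10 cm dish. A seeding of 1.5 × 10^6 can get there in a day, so use your growth curves to schedule splits. Plate more dishes if you need more cells.
3. Examine the pellet after every centrifugation. Continue if it is gray to white. If it is black, thaw again, even when nearly every cell is alive.
4. At harvest, require viability of at least 95%, chill the suspension on ice, and finish injecting within an hour.
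5. Use littermates aged seven to nine weeks. Omit any with gray or black skin after shaving, as those sites tend to leak.
6. Deliver 2 × 10^5 viable cells intradermally. Tug the skin to confirm that the bleb travels with it.
7. On day 4, look for tumors over 2 mm in more than 90% of wild-type mice. If you fall short, review color, density, counts, viability and depth. Report small or absent tumors by genotype, since the knockout could itself affect establishment.
8. Size the groups for day-12 diameters of roughly 5–15 mm, and include cohort in the analysis.

The color guidance comes from one laboratory and does not show that melanin causes the problem. Check it in your subline by keeping a sparse reference culture and logging pellet shade beside tumor sizes.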